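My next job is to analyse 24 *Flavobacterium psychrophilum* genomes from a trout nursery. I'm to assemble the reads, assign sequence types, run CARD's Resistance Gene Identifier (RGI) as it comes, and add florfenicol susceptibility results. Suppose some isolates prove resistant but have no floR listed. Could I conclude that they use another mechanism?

That inference treats everything below a preset standard as nonexistent. But standards describe the expected case, and real exceptions get removed before anyone tests them. I've met this in computational drug screening, where keeping only receptor models that reproduce a known ligand pose can eliminate the best model, possibly because an odd pocket suits other compounds.

My standard would be RGI's bitscore cutoff, and my exception a slightly altered floR. If the resistant isolates are one clone, I could miss it in all of them and spend months seeking a new mechanism.

So I couldn't conclude that yet. In this species, floR can be full length and 99% identical as protein, yet land among the Loose hits that RGI normally withholds. I'll add `--include_loose` and start from at least 80% identity and 80–120% of reference length, checking coverage. Since those limits aren't validated, I'll sort by identity and look for a gap. I'll also put all 24 through ResFinder and align any disputed gene myself. Only if floR remains undetected will I search the accessory genes for other explanations.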